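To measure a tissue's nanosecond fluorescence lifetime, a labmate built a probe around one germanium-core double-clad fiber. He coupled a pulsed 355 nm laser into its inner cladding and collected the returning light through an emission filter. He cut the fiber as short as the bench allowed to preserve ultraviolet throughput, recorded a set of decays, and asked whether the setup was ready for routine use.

Shortening the fiber threw away a useful delay. The fiber emits at the tissue's wavelengths, which defeats the filter, but it does so chiefly where the laser enters. Extra length therefore adds little background while moving the tissue pulse a longer round trip behind that initial burst. He should rebuild with about 1.6 m, giving roughly 16 ns, and discard everything before the valley between the peaks. Keeping the burst makes lifetimes too short. Since support comes from a single setup, he should check that saline gives only baseline in the retained window.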